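When several processes feed one measurement, naming it after just one of them exaggerates that one.

Maximum glycolysis, for example, is estimated from how quickly cells acidify their medium once drugs have stopped respiration. Some apparent acidification persists without any sugar, probably from another acid source or an overestimated rate. Counting it all can give the cells more capacity than they have.

Likewise, plastic beads loaded with quantum dots show more acid groups by titration, yet can attach fewer molecules. The dots probably cover useful groups while bringing others that only protons can reach. The mechanisms differ, but the accounting error is the same.

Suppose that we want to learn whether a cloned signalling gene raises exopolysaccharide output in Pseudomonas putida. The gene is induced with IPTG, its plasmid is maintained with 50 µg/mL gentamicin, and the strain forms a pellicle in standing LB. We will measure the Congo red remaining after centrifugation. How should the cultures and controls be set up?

Dye removal is another pooled quantity, which rises whatever does the removing. Binding to polysaccharide is the wanted part, like true glycolysis or usable bead sites. The surplus would come from continuing selection, because gentamicin can precipitate Congo red. Even the empty-vector strain could then seem a strong producer, obscuring the gene's effect. Subtracting a background is tempting, but cells may change the precipitation, so it is better to remove the source.

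Use gentamicin in the overnights and in no dye-containing culture or control. Resuspend the cells in antibiotic-free LB, and start both strains at OD600 0.05 with IPTG and 40 µg/mL dye. After incubation, disperse the pellicles, centrifuge at 14,000 × g for five minutes, and read at 490 nm. Percent bound is 100 × [1 − (S − B)/C], where S is the sample, B a dye-free culture and C cell-free dye medium, all incubated together without gentamicin.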